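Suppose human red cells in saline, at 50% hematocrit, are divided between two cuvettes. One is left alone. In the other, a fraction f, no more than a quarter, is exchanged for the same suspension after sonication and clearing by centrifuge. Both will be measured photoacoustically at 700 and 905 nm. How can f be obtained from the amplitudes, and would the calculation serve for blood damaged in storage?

Assuming that both cuvettes give equal signals would make the second look merely low in hematocrit. Amplitude divided by fluence and gain scales with absorption, so two wavelengths yield apparent oxyhemoglobin plus deoxyhemoglobin, T. Empirically, T follows the intact share: T ≈ T0(1 − f), with T0 from the untouched cuvette. Hence f ≈ 1 − T/T0.

Hemoglobin lost in spinning could produce this relation, and storage discards nothing. Before reading either hemoglobin or lysis in stored blood, compare unspun lysate mixtures with intact suspension at verified equal hemoglobin, alongside a saline dilution. Until then, measure lysis from supernatant hemoglobin.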